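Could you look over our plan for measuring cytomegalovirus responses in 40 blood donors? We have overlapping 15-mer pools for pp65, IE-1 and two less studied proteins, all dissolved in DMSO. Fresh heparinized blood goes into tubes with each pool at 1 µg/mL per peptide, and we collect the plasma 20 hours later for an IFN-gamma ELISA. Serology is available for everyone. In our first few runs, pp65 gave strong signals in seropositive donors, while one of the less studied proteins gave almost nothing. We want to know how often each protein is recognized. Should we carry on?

Yes, carry on with the pools you have.

Antigen format becomes a concern when diluted whole blood is cultured for about a week. That response needs sustained stimulation of dividing cells, and blood proteases probably destroy short peptides too early, so recombinant protein is the safer choice there. You harvest at 20 hours. Your signal comes from cells that respond promptly, and peptides work well over that interval. Buying proteins would add expense and possible bacterial contaminants without solving any problem you have.

Run the study as follows.

1. Keep the time from blood draw to stimulation short and consistent, and use the same dose for all four pools.
2. For each donor, include a negative tube with matching DMSO and a mitogen tube. Keep pp65 as your known antigen, since it shares the candidates' format.
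3. Incubate at 37°C for 20 hours, collect the plasma and run the ELISA. Dilute and repeat any sample above the standard curve.
4. Subtract each donor's negative tube from their antigen results. Treat samples with a failed mitogen control or high background as indeterminate.
5. Set a positivity threshold for each pool from the seronegative donors, and fix it before scoring the others.
6. Report the fraction of seropositive donors responding to each pool, with a confidence interval.

If the quiet pool stays quiet while the controls work, read that in the ordinary way: it elicits little detectable IFN-gamma from these donors overnight. Bear in mind that short assays favor circulating effector cells.

The evidence for peptide failure in long cultures is preliminary, and results differ between laboratories. If you ever add a seven-day arm, check it first by testing pp65 as both peptides and protein, overnight and at day 7, in seropositive and seronegative donors. Your present study can go ahead unchanged.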